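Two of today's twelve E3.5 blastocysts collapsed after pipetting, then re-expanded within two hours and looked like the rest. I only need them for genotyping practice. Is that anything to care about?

No, that is normal. Pipetting can briefly break the seal between trophectoderm cells and let the cavity fluid out, after which the cells reseal and pump it back in. Re-expansion within two hours is a good sign of health, and collapse has no effect on their DNA. Use all twelve, as even one that had stayed collapsed should genotype perfectly well.

If it starts happening often, use a smooth-tipped pipette comfortably wider than the embryos and aspirate more slowly.

For the genotyping, what matters most is having so little template. Rinse each embryo through a few clean drops, carry it in a microlitre or less into about 10 µl of proteinase K lysis buffer, and watch under the microscope to see that it leaves the pipette. Digest at 55°C for an hour, inactivate at 95°C for ten minutes, and use 2 to 3 µl in a PCR of 35 to 40 cycles. Run a sample of the last wash drop as a blank, with well-diluted DNA of known genotype as the positive control.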